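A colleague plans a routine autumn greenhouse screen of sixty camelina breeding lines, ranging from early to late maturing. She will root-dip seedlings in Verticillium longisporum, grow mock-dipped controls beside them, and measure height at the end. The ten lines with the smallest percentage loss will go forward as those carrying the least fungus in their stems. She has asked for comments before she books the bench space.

Ranking on height loss is the customary shortcut, but it assumes that more fungus means more stunting, and nothing in this plan tests that. Symptoms do increase with colonisation in greenhouse Brassica. In Arabidopsis Bur × Ler families in winter or spring, however, the more colonised families tend to be less stunted. Slow families there have both less fungus and greater height loss, so development time is the suspected cause. Whether camelina behaves like either is an open question, and her lines do differ in maturity.

The essential change is to measure the fungus itself. I recommend these steps.

1. Allow about 30 inoculated and 15 mock plants per line as a starting point.
2. As each line's first pods mature, place shoot tips from inoculated plants on agar and record the percentage with fungal outgrowth.
3. Calculate relative height as the inoculated mean divided by the mock mean.
4. Record days to maturity in the mocks, where infection cannot alter it.
5. Plot relative height against colonisation across lines. A usable proxy needs a strong downward trend.
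6. Correlate each trait with maturity and multiply the two coefficients. This estimates the association expected through timing alone, and two negative values predict a positive one.
7. Regress each trait on maturity and correlate the residuals. Bootstrap the lines to put an interval on this partial correlation.
8. If the association disappears, compare lines within maturity groups, while retaining the unadjusted results because adjustment may mask resistance linked to development genes. If it remains, consider linkage or another common cause.

She should repeat the check in each screening season, since even the stunting order of two genotypes can reverse between summer and winter. I would approve the screen with plating and maturity added. Unless step 5 shows a strong downward trend, she should choose her ten lines by colonisation.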